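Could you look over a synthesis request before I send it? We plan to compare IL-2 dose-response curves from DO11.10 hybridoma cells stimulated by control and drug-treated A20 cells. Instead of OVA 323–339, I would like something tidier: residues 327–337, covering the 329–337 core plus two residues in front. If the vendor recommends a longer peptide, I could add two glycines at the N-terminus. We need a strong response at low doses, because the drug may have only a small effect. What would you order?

Order OVA 325–337, entirely native, with a C-terminal amide. Two residues ahead of the core cover the textbook backbone contacts, but they aren't enough for DO11.10. With your 327 start, expect to need about seven times as much peptide for a half-maximal response, and to reach only about two-thirds of the usual IL-2 ceiling. Here is how I would set it up.

1. Count four residues back from P1. Your P1 is 329, so the first residue is 325. This preserves the full activity of the parent peptide. Don't compromise on 326, which hasn't been shown to be equivalent, and avoid 328, which is nearly inactive.

2. Drop the glycine idea. Those two glycines would recover the ceiling, but you would still need three to four times the dose. One or both of the natural residues matter beyond the length they add, and low-dose sensitivity is just what you need.

3. Retain valine 327. It anchors a second register, 327–335, so you may be tempted to remove it for tidiness. Yet serine at that position costs the glycine-extended peptide about half its potency. Whether the second register helps or competes remains open, and leaving it in is compatible with full activity.

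4. Leave 329–337 as it is. Trying to gain sensitivity with stronger anchor residues can cut this hybridoma's IL-2 output sharply, flank or no flank.

5. Run a complete dilution series on both control and treated A20 cells, and fit the midpoint and plateau for each.

6. Should you later want a shorter reagent, run it against 325–337 on your own cells, ending at the same residue and with identical terminal groups. Accept it only if it gives up nothing on either measure.

For this drug comparison, change the request to 325–337 amide and send it.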